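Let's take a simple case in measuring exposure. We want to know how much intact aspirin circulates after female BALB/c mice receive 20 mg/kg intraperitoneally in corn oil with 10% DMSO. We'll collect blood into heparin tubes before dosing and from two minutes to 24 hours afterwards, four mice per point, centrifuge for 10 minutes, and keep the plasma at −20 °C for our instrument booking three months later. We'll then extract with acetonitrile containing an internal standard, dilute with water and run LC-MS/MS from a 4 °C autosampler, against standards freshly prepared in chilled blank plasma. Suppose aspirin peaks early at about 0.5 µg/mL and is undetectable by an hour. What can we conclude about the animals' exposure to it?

Your result depends on whether aspirin survives between the mouse and the acetonitrile. Blood and plasma esterases hydrolyse it to salicylate, and heparin does not inhibit them. In unchilled mouse blood, the half-life is roughly minutes to tens of minutes, comparable to your collection and spin. Hydrolysis also continues slowly at −20 °C, so three months followed by thawing could remove most of what remains.

Fresh, chilled standards escape nearly all this loss, and an internal standard added at extraction cannot correct it. The cold autosampler is a much smaller concern because the enzymes have been precipitated by then. Aspirin really is cleared quickly in vivo, so an early peak and rapid disappearance would look convincing even in badly degraded samples.

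You can conclude that some intact aspirin reached the circulation, but 0.5 µg/mL is probably a substantial underestimate, and the one-hour nondetection does not establish absence. Neither peak concentration nor AUC would be reliable.

Collect into ice-cold fluoride/oxalate tubes, spin cold immediately, and promptly acidify the plasma or precipitate it with acidified acetonitrile. Store at −80 °C, ideally dosing nearer the booking. Verify stability with spiked blood and plasma carried through the same handling and storage, and measure salicylate alongside aspirin.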